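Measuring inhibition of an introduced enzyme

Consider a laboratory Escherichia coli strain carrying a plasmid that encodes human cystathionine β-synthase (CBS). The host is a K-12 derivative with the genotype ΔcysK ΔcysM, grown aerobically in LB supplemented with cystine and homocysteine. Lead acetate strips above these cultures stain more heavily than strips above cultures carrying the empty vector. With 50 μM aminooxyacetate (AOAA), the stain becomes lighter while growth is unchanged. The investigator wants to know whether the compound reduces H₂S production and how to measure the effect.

A strip reports the difference between sulfide formation and removal. This complicates inhibitor work when bacteria contain the cysteine synthases CysK and CysM, which resemble CBS and share its pyridoxal phosphate cofactor but consume sulfide. AOAA can then increase release, although the evidence comes from one species and the mechanism is inferred. Here both genes are deleted, and the introduced enzyme is a true CBS. That sink is absent, so lighter staining can be read in the usual way, as reduced production.

The measurement proceeds as follows.

1. List the producers. These are the introduced CBS and any host enzymes that release sulfide from cysteine. The predicted response to AOAA is a decrease.
2. Grow replicate CBS and empty-vector cultures, each with and without 50 μM AOAA. Match their volumes, supplements and aeration.
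3. Suspend 2% lead acetate strips above the cultures for about 20 hours. Keep untreated strips below saturation so that differences remain visible.
4. Quantify sulfide by methylene blue against standards, and normalize each value to cell density.
5. Subtract the matching empty-vector value from each CBS value. Calculate fractional inhibition as 1 − (corrected treated signal ÷ corrected untreated signal).
6. Repeat across a range of AOAA concentrations, checking growth at each. Higher doses may affect other pyridoxal phosphate enzymes.

The empty-vector subtraction deserves the most care, because AOAA is not specific to CBS. It serves the same purpose as comparing a deletion with its complemented strain, showing how much of the lost signal depends on the gene of interest. If minor host sources also matter, examine them in the empty-vector strain with added cysteine.

A dose-dependent fall in the corrected signal supports inhibition of CBS-dependent H₂S production. This conclusion applies to the aerobic conditions tested, and anaerobic cultures require separate measurements.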